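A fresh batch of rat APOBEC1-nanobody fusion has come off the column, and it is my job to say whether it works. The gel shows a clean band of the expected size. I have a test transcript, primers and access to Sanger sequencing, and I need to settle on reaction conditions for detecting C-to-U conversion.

My instinct is physiological buffer, but that could make me discard good protein. As little as 75 mM NaCl, or incubation at 25 °C, can hide all activity, making cold saline useful only as a pause. I will give 1.2 µM enzyme and 0.1 µM RNA 16 hours at 37 °C in 20 mM Tris pH 7.5, 5 mM DTT, RNase inhibitor and about 20 mM NaCl, storage salt included. Roughly a quarter conversion means success. Not every lab sees this sensitivity, so I will also try 50, 75 and 150 mM.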